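A microscopist would naturally assume that software which traces blood vessels well in eye photographs can count their branches in fluorescent skin. Yet it can draw one wide vessel as a mesh, possibly because the width and texture are unfamiliar. Branch counts soar while total length looks right. Success on familiar material, plus one reassuring output, leaves the wanted measurement untested.

Keep this in mind when preparing survey data.

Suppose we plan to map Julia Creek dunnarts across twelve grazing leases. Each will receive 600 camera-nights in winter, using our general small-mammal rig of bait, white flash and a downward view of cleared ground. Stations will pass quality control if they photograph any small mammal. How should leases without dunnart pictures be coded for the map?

This quality rule lets other species certify the survey, which credits the target with their detectability. Our general rig corresponds to the software, and bycatch to the reassuring vessel length. Here the likely error is an undercount, and unlike a false branch, an animal that never approaches leaves nothing in the images to inspect.

The rig can photograph planigales freely while finding this dunnart at about a tenth of the nightly box-trap rate. Our effort might then miss about seven occupied leases in ten. Other groups report mixed results, so check locally before coding anything as absent.

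1. Alternate cameras and box traps on occupied grids, removing camera bait while trapping.
2. For each method, calculate p as independent dunnart detections per working trap-night. Separate camera events by ten minutes and exclude bycatch.
3. For each blank lease with n trap-nights, report P = 1 − (1 − p)^n, repeating with Poisson limits on the detection count.
4. Where P is low, enter "inconclusive" and resurvey with the better method.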